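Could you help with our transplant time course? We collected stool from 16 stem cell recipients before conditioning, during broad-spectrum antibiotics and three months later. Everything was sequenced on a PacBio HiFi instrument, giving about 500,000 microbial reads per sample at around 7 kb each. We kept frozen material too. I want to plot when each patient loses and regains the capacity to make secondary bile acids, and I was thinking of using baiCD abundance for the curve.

I would draw that curve from baiE. Antibiotics may remove the true producers while sparing bacteria with relatives of baiCD, so your plot could hide the very loss you are looking for. Adding baiA, baiB, baiF and baiH would not rescue it. All five can be found in stool nearly devoid of secondary bile acids, most likely because each comes from a large enzyme family.

First, assemble a broad panel of the eight Bai proteins, with other family members as decoys. Use Dorea sp. AM58-8, Eubacterium sp. c-25, Clostridium scindens and especially the uncultured Oscillospiraceae (CAG:103, UBA11811), which can contribute most gut baiE. Otherwise, a patient recolonized by a divergent carrier could look unrecovered. Permissive matching is a poor substitute, as it picks up baiE-like genes lying outside complete operons.

Second, do a translated alignment and ask for two independent molecules per gene. Take 80% identity over 30 residues as a starting minimum, and examine whole genes wherever your reads span them.

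Third, tabulate the genes separately at each visit. Those that linger after the rest of the operon disappears should have no deciding vote.

Fourth, label a visit positive if baiE comes with baiG or baiI, and confirm the other five. Label it negative if baiE, baiG and baiI are all missing. For anything in between, inspect the alignments and the neighboring genes on the read. Gene sets vary among producers, so let baiE break the tie.

Fifth, qualify the negatives. Reads spanning a gene number roughly reads × carrier abundance × (read length − gene length) / genome length. For a 500 bp gene in a 3.5 Mb carrier at 0.1%, you would expect about one.

Finally, these markers have little validation behind them. Measure deoxycholic and lithocholic acids across several patients' visits, including any with unsupported baiE, before fixing your thresholds.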